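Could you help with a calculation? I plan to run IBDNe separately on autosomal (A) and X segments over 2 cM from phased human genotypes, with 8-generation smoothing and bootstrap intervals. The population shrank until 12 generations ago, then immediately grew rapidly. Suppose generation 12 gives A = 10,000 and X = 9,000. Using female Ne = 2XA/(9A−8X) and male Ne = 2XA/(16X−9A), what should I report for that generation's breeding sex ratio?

Substitution gives female Ne = 180,000,000/18,000 = 10,000 and male Ne = 180,000,000/54,000 ≈ 3,333, or three females per male. This is meaningful only if both inputs accurately describe generation 12.

IBDNe was developed for autosomes, where abundant segments constrain a trajectory assumed to change smoothly. Segment lengths date ancestors only loosely, and fitting exponential growth over eight-generation windows rounds off sharp turns. Generation 12 is exactly such a turn, so both minima are probably overestimated. Equal proportional errors would cancel, but the X supplies far less information and need not be rounded off equally.

The formulas amplify any mismatch. With r = X/A, the female-to-male ratio is (16r−9)/(9−8r). Equal sexes give r = 0.75, so a 20% relative overestimate of X would create the entire apparent skew, which is plausible at a sharp trough. Even a 10% shift either way from 0.9 gives about 1.6 to 6.3. Bootstrapping measures sampling variation and will not remove smoothing bias.

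The breeding sex ratio at generation 12 should be reported as not reliably estimable, with 3:1 given only as the nominal calculation. Report both curves, and simulate this bottleneck with equal sexes through the same pipeline before claiming a female excess.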